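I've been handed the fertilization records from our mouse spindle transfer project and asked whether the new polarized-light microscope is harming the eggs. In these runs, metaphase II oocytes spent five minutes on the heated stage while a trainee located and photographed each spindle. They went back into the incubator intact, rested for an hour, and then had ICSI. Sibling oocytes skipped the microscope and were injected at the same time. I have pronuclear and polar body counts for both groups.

Does that hour matter? It would worry me after spindle aspiration and HVJ-E fusion, which can restart meiosis before sperm arrives. Then I would consider injecting first and transferring immediately, checking both orders here because other labs' experience is mixed. But these eggs were only photographed. Nothing was aspirated or fused, so that trigger is absent and the schedule can stay. I'll divide zygotes with two pronuclei and a second polar body by oocytes injected, compare imaged eggs with their siblings within each session, and report the difference with a confidence interval.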